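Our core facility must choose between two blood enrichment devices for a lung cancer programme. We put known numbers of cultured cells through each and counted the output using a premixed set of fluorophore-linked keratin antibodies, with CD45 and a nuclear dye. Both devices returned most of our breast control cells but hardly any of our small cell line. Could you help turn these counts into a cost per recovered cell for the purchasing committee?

Each count arises when a cell both survives enrichment and stains brightly enough to be scored. With little cytokeratin, only around a tenth may show up using direct conjugates, even a broad mixture. Your devices may be retaining cells you cannot see, so repeat the comparison with secondary amplification before costing it.

Immobilise, fix and permeabilise the output. Use room-temperature PBS with Fc block, 1% BSA and 0.05% Tween 20. Start with 5 µg/mL unlabelled AE1, AE3 and CK3-6H5 for 30 minutes. After three washes, allow 20 minutes with 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, CD45-PE 5B1 at about 1:11 and 0.5 µg/mL DAPI, then wash three times again. Because 5B1 is IgG2a, this secondary spares leukocytes.

Set scoring limits from your dimmest line, unspiked blood and a primary-free control. For each device, replicate inputs of about 10, 100 and 1,000 cells, check linearity, and divide run cost by the nucleated, cytokeratin-positive, CD45-negative count. The improvement is not established for every device, so also count before staining to expose real losses.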